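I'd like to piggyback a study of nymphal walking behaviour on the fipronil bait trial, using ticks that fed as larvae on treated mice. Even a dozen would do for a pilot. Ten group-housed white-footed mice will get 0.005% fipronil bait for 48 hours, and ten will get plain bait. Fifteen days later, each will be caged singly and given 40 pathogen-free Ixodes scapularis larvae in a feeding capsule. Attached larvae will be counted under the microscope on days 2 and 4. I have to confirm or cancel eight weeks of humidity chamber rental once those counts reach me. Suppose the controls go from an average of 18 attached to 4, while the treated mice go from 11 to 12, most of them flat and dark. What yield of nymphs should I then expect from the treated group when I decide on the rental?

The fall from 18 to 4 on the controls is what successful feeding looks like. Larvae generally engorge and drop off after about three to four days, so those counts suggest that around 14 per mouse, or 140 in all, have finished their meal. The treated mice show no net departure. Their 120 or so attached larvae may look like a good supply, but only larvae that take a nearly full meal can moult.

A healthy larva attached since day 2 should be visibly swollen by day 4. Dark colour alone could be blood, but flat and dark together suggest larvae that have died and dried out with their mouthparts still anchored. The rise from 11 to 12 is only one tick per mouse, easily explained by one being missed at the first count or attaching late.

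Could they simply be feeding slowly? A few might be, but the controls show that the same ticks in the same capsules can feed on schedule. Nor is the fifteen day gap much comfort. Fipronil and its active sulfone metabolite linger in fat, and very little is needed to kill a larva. That assumes every mouse ate its share, however, and group housing could leave one or two underdosed. Would these averages show it? One mouse shedding 14 fed larvae would lower the mean by just 1.4, which late attachments or newly noticed larvae could easily cancel. Moreover, only about 120 of the 400 larvae applied are in view. Some of the rest may have fed hidden in fur or at the capsule's edge and never entered either count.

If half to three quarters of fed larvae moult, a dozen nymphs takes 16 to 24 of them, only 4 to 6 percent of those applied. Microscopy this incomplete cannot distinguish that from none, so you risk cancelling with enough ticks already fed.

I would leave the yield open and base the rental on replete larvae actually recovered. Arrange now for them to be collected from each treated mouse's capsule and cage, and for those numbers to reach you with the attachment counts. Confirm if the total is around twenty or more.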